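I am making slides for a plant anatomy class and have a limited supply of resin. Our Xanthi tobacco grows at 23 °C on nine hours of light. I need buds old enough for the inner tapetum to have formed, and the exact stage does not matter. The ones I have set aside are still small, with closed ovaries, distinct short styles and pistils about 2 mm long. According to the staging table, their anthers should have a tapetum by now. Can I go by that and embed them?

Those distinct styles tell you what you need. A pistil with a closed ovary and a style has passed the start of carpel fusion, and under your conditions the inner tapetum forms a couple of days before that. The table gives the right answer for these buds.

Its weak spot lies earlier. Tobacco carpels take so long to close that "unfused" covers anthers both before and after the inner tapetum appears. If you were hunting for anthers without that layer, or for its first appearance, you would need to examine the two organs separately in each bud and line the buds up by pistil length or age. Yours are all beyond that ambiguous period, and you only need the layer to be present. Prepare them in the normal way.

1. Trim away the sepals and open the corolla slightly so that solutions can reach the anthers. Keep the tissue moist while you work.
2. Place the buds in your usual plant fixative in a fume hood. Apply a gentle vacuum to remove trapped air, and fix overnight.
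3. Rinse as your fixative requires, then dehydrate through a graded ethanol series.
4. Infiltrate with resin according to the supplier's schedule. Orient each bud for transverse cutting and polymerize the blocks.
5. Trim to the middle of the anthers and cut sections about 2 to 3 µm thick. Dry them onto slides.
6. Stain with toluidine blue, rinse, and check the first slide for orientation and contrast. Look for densely stained tapetal cells bordering the sporogenous tissue. The inner tapetum is the portion toward the connective.
7. Cut and mount the rest of the class set, labeling the slides as young tobacco anthers with tapetum.

The exact timing is known only roughly, but your choice does not depend on a precise interval, and that first stained slide will show you the layer directly.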